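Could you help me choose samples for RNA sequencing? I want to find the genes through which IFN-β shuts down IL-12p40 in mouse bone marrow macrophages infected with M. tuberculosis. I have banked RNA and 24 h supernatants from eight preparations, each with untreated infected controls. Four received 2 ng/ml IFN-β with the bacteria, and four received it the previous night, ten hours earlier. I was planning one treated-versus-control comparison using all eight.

Use the four preparations treated at infection for your suppression comparison, and analyze the overnight ones separately. IFN-β given with the bacteria lowers IL-12p40 and TNF-α, but an 8–12 h head start raises them. Pooling could cancel the very signals you want. IL-10 rises either way, so its induction cannot qualify a sample as suppressed.

Before paying for libraries, assay the supernatants for p40, TNF-α, IL-10 and IL-1β. Divide each treated value by its own infected control. Expect p40 ratios around one third for simultaneous treatment and above one for overnight treatment.

The evidence for enhancement is narrow, and your schedules are confounded with preparation. If you want to compare them, split fresh preparations across leads of 12, 8, 4, 2 and 0 h, keep washing uniform, and infect and harvest together. Confirm suppression at 0 h, then sequence with a separate contrast for each schedule. Genes whose response follows the change in p40 direction are candidates for functional testing.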